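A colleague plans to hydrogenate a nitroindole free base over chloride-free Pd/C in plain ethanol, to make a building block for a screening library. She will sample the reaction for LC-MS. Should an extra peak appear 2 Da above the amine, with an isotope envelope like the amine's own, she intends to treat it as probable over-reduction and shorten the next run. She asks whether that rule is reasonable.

Her rule is sound. Chlorination is a known complication when 7′-nitronaltrindole is hydrogenated over Pd/C in HCl buffer, and it is worth checking for when other nitroarenes are reduced in HCl. But it requires a chlorine source and gives a 3:1 pair 34 and 36 units above the amine. Her mixture supplies no chlorine, and a gain of 2 Da with ordinary isotopes points first to two added hydrogens. She should keep Pd/C, stop once the amine has fully formed, and suspect over-reduction if that peak appears.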